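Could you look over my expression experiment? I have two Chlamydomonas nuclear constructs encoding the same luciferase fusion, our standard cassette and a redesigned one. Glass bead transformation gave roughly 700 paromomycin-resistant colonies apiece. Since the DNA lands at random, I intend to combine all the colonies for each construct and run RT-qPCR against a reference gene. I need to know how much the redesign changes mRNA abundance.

Find out how many colonies express before combining anything. That share runs from below 5% to roughly 80%, and it is often a minority. With few contributors, background can flatten an mRNA difference that luciferase readily reveals. Adding colonies leaves that proportion unchanged.

1. Grow about 160 randomly chosen colonies per construct for three days, each in 200 µL TAP.
2. Read luciferase, subtract the untransformed parent's signal, and normalize to chlorophyll fluorescence.
3. If few are positive, expand and retest the best five from each construct. If most express in both sets, you may skip enrichment.
4. Prepare DNase-treated RNA from individual clones, or from pools of equal cell numbers replicated across independent transformations.
5. Compute ΔCq as transgene minus reference, ΔΔCq as redesign minus standard, and fold change as 2^(−ΔΔCq).

Label an enriched result as a comparison of top expressers, and give the fraction expressing and unselected pool activity beside it. This precaution has limited support, and experience varies between labs. Confirm that your signal clears the parental and no-reverse-transcriptase controls and tracks luciferase.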